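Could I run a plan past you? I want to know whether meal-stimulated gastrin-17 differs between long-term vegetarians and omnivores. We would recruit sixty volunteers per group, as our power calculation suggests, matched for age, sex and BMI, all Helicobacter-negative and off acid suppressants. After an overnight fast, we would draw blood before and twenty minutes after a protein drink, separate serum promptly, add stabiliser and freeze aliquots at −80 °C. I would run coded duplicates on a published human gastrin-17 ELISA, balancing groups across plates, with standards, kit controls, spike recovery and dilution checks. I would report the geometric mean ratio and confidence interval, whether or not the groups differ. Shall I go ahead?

A comparison between diets could mislead if the groups' sera behaved differently in the assay at the same gastrin-17 concentration. Lipids and interfering antibodies might vary with diet, and kit standards do not perfectly mimic serum. However, overnight fasting limits lipaemia, and spike recovery and dilution checks on study sera should expose substantial matrix effects. A proportional calibration error shared by both groups cancels in the ratio, while balancing groups across plates keeps plate variation from following diet.

Gastric physiology offers other possible differences. Helicobacter infection and acid suppressants are major influences on gastrin, and both are excluded. Autoimmune atrophic gastritis can raise it markedly, but should be uncommon and has no strong reason to cluster in either matched group. Low vitamin B12 from a vegetarian diet does not itself imply gastric atrophy. Peptide degradation is also unlikely to favour one group, given prompt separation, stabiliser and storage at −80 °C.

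The stimulus deserves consideration because habitual diet might alter gastric emptying and shift the peak. Twenty minutes is nevertheless a reasonable time to sample the response to protein, and giving everyone the same drink removes differences in the meal itself. The result will describe gastrin-17 at that time, without measuring total secretion. The fasting sample helps distinguish a higher starting level from a larger rise. Other lifestyle differences could contribute, but the question is whether the groups differ, which does not require showing that diet is the cause.

None of these risks is strong enough to justify a change, so the study should go ahead as planned. It is reasonable to be fairly confident that the geometric mean ratio will give a fair comparison, with its interval showing how large a difference remains plausible even if none is detected.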